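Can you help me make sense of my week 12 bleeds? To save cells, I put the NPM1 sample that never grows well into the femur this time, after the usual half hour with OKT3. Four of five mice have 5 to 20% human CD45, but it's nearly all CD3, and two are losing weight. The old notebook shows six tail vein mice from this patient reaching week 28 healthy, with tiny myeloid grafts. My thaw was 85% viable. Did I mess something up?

I doubt you botched anything, and 85% is a good thaw. This looks like graft-versus-host disease from the patient's T cells, and my best bet is the change of route. These are the causes I'd consider, likeliest first:

1. Coated T cells survived in the femur. OKT3 incubation mostly marks cells for clearance by the mouse, which may work better in the bloodstream than in a marrow cavity, and a slow AML is unlikely to outcompete the survivors. That fits the healthy tail vein mice from the same patient. The route effect varies between labs, so check it against your own records and rule out the next two causes.
2. The OKT3 was weak or underdosed. Compare the lot, storage and dose with the notebook (1 µg per million cells is usual). If recent tail vein mice given the same aliquot also have T cells, replace it.
3. This vial held more T cells. Check whether it came from a different draw, or from blood rather than marrow. Depletion fixes this.

Today, get the two thin mice assessed, weigh them daily, and euthanize at your protocol's limit. Stain injected femur, other marrow and spleen separately for human CD45, CD3 and CD33, since blood can miss a small AML graft. Freeze any myeloid cells and test for the NPM1 mutation.

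For the other two positive mice, intraperitoneal OKT3 at about 5 to 10 mg/kg is worth trying if your protocol allows, though rescue is uncertain. Rebleed in two weeks, including CD5 because OKT3 can mask CD3. Keep following the fifth mouse, and aspirate its marrow around week 16.

Next time, I'd return to the tail vein if OKT3 incubation is your only T cell control. To keep the femoral route, deplete with CD3 magnetic beads after thawing with DNase, aiming for under 0.5% T cells. Expect to lose some cells, so rehearse on a less precious sample. If you can't spare the losses, give systemic OKT3 at transplant. With either route, start bleeds at week 4 to 6. Don't count this as failed engraftment, as T cells can suppress a slow AML.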